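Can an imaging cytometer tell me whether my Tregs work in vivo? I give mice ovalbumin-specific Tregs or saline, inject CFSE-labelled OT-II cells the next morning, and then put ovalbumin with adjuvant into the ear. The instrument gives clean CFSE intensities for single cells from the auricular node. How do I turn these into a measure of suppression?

Best answer: Most people would first compare node CFSE on day 3. On any instrument, that can reverse the answer. Specific Tregs seem to keep divided responders in the node, while control responders leave, so suppressed mice may show more cells and dimmer CFSE.

Image node, spleen and ear suspensions from both groups on days 3, 4 and 5, and calculate responders per organ, excluding Tregs. Extra divided cells in the node with fewer elsewhere suggest retention. Brighter CFSE with lower totals across organs, and no extra death, supports suppressed division.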